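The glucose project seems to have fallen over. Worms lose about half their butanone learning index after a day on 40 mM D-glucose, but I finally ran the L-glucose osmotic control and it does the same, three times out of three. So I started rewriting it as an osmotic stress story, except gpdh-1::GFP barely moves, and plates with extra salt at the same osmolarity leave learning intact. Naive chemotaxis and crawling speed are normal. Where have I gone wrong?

Only in reading the L-glucose result as osmotic. L-glucose tests whether metabolism is needed, but shares glucose's reactivity and can reproduce its effects. Your salt and gpdh-1 results argue against osmotic stress and suggest a glucose effect that doesn't require its metabolism. I would test these in order:

1. Run water, both glucoses and 40 mM sorbitol together. If each glucose impairs learning more than sorbitol does, that favours glucose itself.
2. Add filter-sterilized sugar to cooled agar, since heating either enantiomer generates reactive products.
3. Repeat on killed bacteria, keeping sorbitol, to test for a lawn effect.
4. Check pumping and food intake, because butanone learning depends on pairing odour with food.
5. Glycation is possible but unproven, so compare methyl alpha-D-glucopyranoside (nonreducing) and 3-O-methylglucose (reducing, poorly metabolized) at 40 mM. If only reducing sugars impair learning, suspect carbonyl chemistry and try aminoguanidine rescue. If both analogues do, investigate sensing.

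Hold off on the osmotic rewrite, and keep the L-glucose result as your best clue to the mechanism.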